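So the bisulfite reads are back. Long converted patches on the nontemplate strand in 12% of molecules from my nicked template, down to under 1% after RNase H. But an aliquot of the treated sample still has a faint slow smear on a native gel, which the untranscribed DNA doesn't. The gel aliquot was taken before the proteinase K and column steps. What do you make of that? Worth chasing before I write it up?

My best bet is protein still bound to the DNA, and it's worth one gel. That aliquot contained RNA polymerase and RNase H, either of which can retard DNA, and stalled polymerase would explain why the smear needs transcription. The drop from 12% to under 1% is good evidence that your patches depend on hybrids either way.

Split an RNase H-treated sample and run it as is, after SDS and proteinase K (about 0.5% and 0.2 mg/mL for 30 minutes at 37°C), and after the full cleanup. Include untranscribed nicked DNA and a transcribed sample without RNase H. Load equal amounts and stain after the run. The proteinase K lane without the column matters most, because a column could simply lose the slow material. If the smear disappears there, it was protein and you can write up.

If it survives, treat one cleaned aliquot with RNase A in low salt and another with fresh RNase H. Loss with RNase A alone points to leftover transcript, which stains and smears in its own right. Loss with more RNase H means the first digestion was incomplete, so increase the enzyme or time.

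If it resists all three, I'd suspect a DNA structure. A nicked nontemplate strand can peel away and pair with itself, probably through ordinary hairpins, leaving the template single-stranded once the RNA is gone. Your reads wouldn't exclude that, since bisulfite needs exposed cytosines and PCR misses any strand with an unrepaired nick between the primers. I'd then probe linear, transcribed DNA with a light titration of S1 or P1 nuclease, with and without RNase H in the same reaction, against the untranscribed nicked control. A gap should give more cleavage with both enzymes, producing a sharp fragment ending at the nick and a smear from the downstream side.

In the write-up, say that RNase H reduced footprinted molecules from 12% to under 1%, and give the untranscribed background alongside. Save any claim that the DNA returns fully to duplex until both the deproteinized lane and the nuclease test match the control.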